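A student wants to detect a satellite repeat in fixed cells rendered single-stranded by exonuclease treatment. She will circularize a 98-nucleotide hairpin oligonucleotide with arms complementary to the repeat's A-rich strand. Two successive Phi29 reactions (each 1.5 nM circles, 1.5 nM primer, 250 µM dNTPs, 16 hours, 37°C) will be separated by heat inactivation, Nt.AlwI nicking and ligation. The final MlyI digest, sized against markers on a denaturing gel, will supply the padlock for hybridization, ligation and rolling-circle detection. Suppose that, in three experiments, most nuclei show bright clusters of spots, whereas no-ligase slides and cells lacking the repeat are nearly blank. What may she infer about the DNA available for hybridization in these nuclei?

The inference depends on which strand survives probe production. The first Phi29 reaction makes tandem complements of the starting circle, which nicking and ligation convert into circles of opposite polarity. The second reaction restores the original polarity. MlyI then removes the hairpins, releasing a shorter, 5′-phosphorylated padlock complementary to the A-rich strand. Hairpin fragments, uncut concatemers and residual circles remain unless purified away.

One risk is that the preparation also contains the opposite strand. During 16 hours, Phi29 can copy its own product, and MlyI could release complementary padlocks of the same length, which gel sizing would not reliably distinguish. These could circularize on the T-rich strand, and their abundance need not be trivial. However, their rolling-circle products would have the opposite backbone sequence, so the usual detection oligonucleotide, identical to part of the intended backbone, would not bind them. They would mainly reduce signal by sequestering useful probe. They would confuse strand assignment only with a strand-indifferent readout, such as incorporated labelled nucleotides.

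A second risk is that residual circles amplify without target-directed ligation. To explain bright clusters, they would also have to light up the no-ligase slides, which are nearly blank. The blank repeat-negative cells likewise exclude substantial untemplated ligation.

Within the nucleus, repeats that remain duplex, are masked by protein or have been digested away go unreported. Further copies are lost through incomplete ligation or priming, and neighbouring products merge into single spots.

She may therefore infer that most treated nuclei contain clustered repeat DNA accessible enough for hybridization and ligation. With ordinary backbone-specific detection, this is the A-rich strand. The result does not establish copy number, the fraction exposed, or single-strandedness before treatment. Nor does it show that the T-rich strand is unavailable, which would require a separate padlock with its own detection sequence.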